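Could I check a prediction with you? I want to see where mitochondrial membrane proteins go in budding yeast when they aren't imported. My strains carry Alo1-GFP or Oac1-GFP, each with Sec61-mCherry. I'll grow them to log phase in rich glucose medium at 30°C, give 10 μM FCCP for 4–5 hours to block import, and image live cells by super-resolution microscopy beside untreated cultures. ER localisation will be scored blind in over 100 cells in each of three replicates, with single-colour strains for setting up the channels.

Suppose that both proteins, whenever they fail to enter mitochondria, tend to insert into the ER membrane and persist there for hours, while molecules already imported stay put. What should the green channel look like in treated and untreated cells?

The first thing I notice is that you'll be looking at two ages of protein. Molecules imported before FCCP stay in mitochondria, so only those made during treatment are available to go elsewhere. Four to five hours allows time for synthesis and GFP maturation, and since the ER pool persists, it should accumulate.

FCCP also dissipates other proton gradients and stresses the cell, so could that produce ER signal independently of the import block? It would have to move existing protein out of mitochondria, which your premise excludes, or divert new protein that would otherwise be imported, which is still failed import. Could energy loss stop synthesis instead? In rich glucose, yeast make ATP mainly by fermentation, so I'd expect translation to continue at a reduced rate. That affects how bright the ER becomes, without changing the predicted pattern.

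In untreated cells, then, both proteins should show green mitochondrial tubules, with little overlap with Sec61-mCherry beyond places where the organelles touch.

In treated cells, I'd expect a green ring around the nucleus and stretches of green just beneath the cell surface, matching the perinuclear and cortical ER marked by Sec61-mCherry. Alongside those, the older protein should remain in mitochondria, now probably fragmented into puncta by depolarisation, and these may well be brighter than the ER. So both strains should show dual localisation, with a clear rise in the fraction of cells you score as ER-positive.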